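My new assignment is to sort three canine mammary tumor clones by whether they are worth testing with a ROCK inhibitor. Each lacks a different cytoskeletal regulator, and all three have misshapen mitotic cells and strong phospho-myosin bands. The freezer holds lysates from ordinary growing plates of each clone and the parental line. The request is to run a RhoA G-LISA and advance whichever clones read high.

A quick ranking from those tubes could discard exactly the clones we want. If one tripled its RhoA activity only in G2, with a tenth of its cells there, I would see about 1 + 0.1 × (3 − 1), or 1.2-fold, and might call it normal.

So I need fresh plates sorted by phase. Every line gets an asynchronous vehicle plate, a double thymidine plate for G1/S and, above all, an RO-3306 plate for G2. I'll start around 9 µM for 16–20 hours, then use DNA content and viability to settle on the shortest block that works comparably in these dog cells.

I must lyse on ice straight from the block, or faster clones could slip into mitosis ahead of the parent. Each clone will be judged against the identically treated parent, with matched protein and three independent harvests.

The case for G2 rests on Rac1 loss in one kidney cell model, and my clones could differ elsewhere in the cycle. Before dropping any, I'll watch whether Y-27632 corrects their shape during unsynchronized divisions.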